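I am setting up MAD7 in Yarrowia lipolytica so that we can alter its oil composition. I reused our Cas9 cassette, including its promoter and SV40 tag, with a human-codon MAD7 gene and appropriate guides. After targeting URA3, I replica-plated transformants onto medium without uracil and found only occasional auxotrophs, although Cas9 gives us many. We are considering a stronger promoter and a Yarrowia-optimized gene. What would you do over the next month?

I would spend the month testing nuclear localization signals together with coding sequences. SV40 can be adequate for Cas9 yet limit MAD7. In Komagataella phaffii, the signal from the host protein Set7 can be around ten times as effective or better. Host recoding there can stop editing and depress transformation, so pushing expression is no sure cure. Whether excess nuclease is responsible remains unknown.

First, make three versions of your present gene, each ending in one signal and a stop codon. Use SV40, K. phaffii Set7 and a candidate from a Yarrowia nuclear protein. If funds permit, repeat the set with another human-codon gene and your proposed recoding, since the ranking can shift between genes.

Next, transform them side by side with the same promoter, guide and DNA amount, supplying uracil. Note colony totals and check 40–70 random transformants from each for auxotrophy.

Finally, try the best combination on two lipid genes, with two guides each, and sequence for frameshifts. Set7's advantage comes from limited evidence in another yeast, so your plates must choose the winner.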